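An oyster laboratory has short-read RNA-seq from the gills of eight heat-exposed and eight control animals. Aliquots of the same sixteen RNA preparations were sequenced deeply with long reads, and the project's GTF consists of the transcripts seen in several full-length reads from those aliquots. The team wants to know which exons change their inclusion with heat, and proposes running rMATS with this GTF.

Run rMATS with the project GTF and rank the events by false discovery rate and change in inclusion, as planned.

This follows from where an event comes from. Short reads sample pieces of transcripts, and rMATS counts them against pairs of paths drawn from the annotation. Its test then asks whether the balance between the paths differs between groups. The existence of those paths is taken on trust.

That trust can fail when a reference lists isoforms absent from the samples, as a multi-tissue catalogue does. The significant list can then gain both real events and nonexistent structures, and some of the latter survive strict P cutoffs. Each path needs its own verification in that case.

Here, every annotated transcript was read end to end in the very RNA being compared. Both treatments contributed, so isoforms specific to heat are represented too. The annotated paths are therefore already supported, and a second run with a pruned GTF is unnecessary. Apply the usual coverage threshold, check agreement among replicates, and report the changes.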